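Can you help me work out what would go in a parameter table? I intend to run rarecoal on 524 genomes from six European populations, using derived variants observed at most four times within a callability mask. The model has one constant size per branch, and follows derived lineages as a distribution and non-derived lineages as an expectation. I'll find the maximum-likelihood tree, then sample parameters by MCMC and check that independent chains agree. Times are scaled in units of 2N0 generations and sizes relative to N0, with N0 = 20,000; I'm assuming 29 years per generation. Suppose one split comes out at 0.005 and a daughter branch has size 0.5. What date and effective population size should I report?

Rarecoal follows the ancestors of rare derived alleles backwards through a population tree, calculating how often each pattern of sharing should occur. Lineages coalesce faster in small branches and can meet those of other populations only once their branches join. All times are measured against the same reference size, N0, so the daughter branch's own size does not enter the date conversion.

The split is therefore 0.005 × 2 × 20,000 = 200 generations ago, which at 29 years per generation is 5,800 years. The branch size is 0.5 × 20,000 = 10,000 diploid individuals. Real populations grow and shrink, so this is an effective size summarising the whole branch.

| Parameter | Scaled estimate | Reported value |
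|---|---|---|
| Split time | 0.005 | 5,800 years ago (200 generations) |
| Daughter branch effective size | 0.5 | 10,000 individuals |

Once the chains agree, add 95% credible intervals, multiplying the scaled time limits by 1,160,000 and the size limits by 20,000. Give N0, the generation time and the mutation rate used in a footnote.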